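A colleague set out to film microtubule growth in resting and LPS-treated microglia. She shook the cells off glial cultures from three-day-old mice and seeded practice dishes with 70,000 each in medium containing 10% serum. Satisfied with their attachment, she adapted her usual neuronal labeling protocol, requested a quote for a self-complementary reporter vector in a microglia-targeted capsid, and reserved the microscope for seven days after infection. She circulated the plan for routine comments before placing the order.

The source of the cells changes this plan: neonatal mouse microglia, shaken off and held in serum, are readily transduced by stock AAV-DJ. A single-stranded vector expresses within 48 hours, so the custom packaging is probably wasted expense. Her booking also overshoots the recommended finish, four days after plating.

She should order AAV-DJ with CBh controlling a plus-tip-binding eGFP fusion, then seed fresh cells on collagen IV-coated glass in DMEM, adding 10% FBS and 10 ng/mL CSF-1. The dose is 5 × 10^4 genomes per cell. Her dishes each need 3.5 × 10^9 genomes, which is 3.5 µL at 10^12/mL. The microscope session belongs two days later, when a subdued, homogeneous signal should allow tracking.

Because findings elsewhere are mixed, she should first try threefold lower and higher doses too, tally fluorescent cells and retain the lowest that yields clear comets. She should also confirm by qPCR that virus alone leaves Nos2, Ptgs2 and Il1b at untreated levels, and that transduced cells still react to LPS. The specialized capsid remains her fallback.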